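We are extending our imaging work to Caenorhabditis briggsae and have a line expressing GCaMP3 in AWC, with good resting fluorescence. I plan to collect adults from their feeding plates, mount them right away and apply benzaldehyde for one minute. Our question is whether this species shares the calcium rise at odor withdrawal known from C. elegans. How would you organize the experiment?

Build the experiment around time off food. In C. elegans itself, adults that have just been feeding can lack any clear withdrawal response. Your schedule could therefore produce a flat trace that you would mistake for a species difference. Reports vary even for C. elegans, and you will have to test whether C. briggsae behaves similarly.

1. For both species, image separate animals after 0, 15, 30, 60 and 120 minutes without food. Use unseeded holding plates and count mounting time.

2. Choose the shortest interval giving reliable responses, in both species if possible. Compare them at that matched interval and directly from food, using at least ten animals per group.

3. Include buffer-only switches in each condition to capture noise and spontaneous activity.

4. Calculate (F − F₀)/F₀ with a fixed baseline window, then compare individual withdrawal peaks and means with those controls.

5. Run starved wild-type C. elegans in every session to verify odor delivery.

Consider a species difference only if C. briggsae stays flat after deprivation too, and you have confirmed that its indicator reports calcium changes.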